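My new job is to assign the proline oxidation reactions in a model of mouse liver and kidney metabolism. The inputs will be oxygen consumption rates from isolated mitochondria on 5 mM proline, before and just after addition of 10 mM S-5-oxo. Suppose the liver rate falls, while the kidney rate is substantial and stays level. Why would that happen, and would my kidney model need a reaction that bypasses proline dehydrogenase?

I would be inventing a pathway if I added that bypass. This is how mouse mitochondria respond to S-5-oxo under these conditions, and kidney proline respiration goes through proline dehydrogenase all the same.

I cannot say why, because the cause has not been worked out. Perhaps the tissues handle the compound differently. Perhaps it is equally feeble in both, and partial inhibition only shows in liver. Neither guess belongs in my equations as a transport term or an inhibition constant.

What I need is a titration with tetrahydro-2-furoic acid (THFA), to which both tissues respond. I will request doses up to 10 mM at 37 °C, with 5 mM proline as sole substrate and 2 mM ADP. I also want vehicle traces and separate succinate-only traces, as THFA might have other effects at such doses. Any flat trace must come with evidence of near-total enzyme blockade under the same conditions before I use it as a constraint.

I will keep proline dehydrogenase in both models and leave the kidney S-5-oxo rates out of the fit.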